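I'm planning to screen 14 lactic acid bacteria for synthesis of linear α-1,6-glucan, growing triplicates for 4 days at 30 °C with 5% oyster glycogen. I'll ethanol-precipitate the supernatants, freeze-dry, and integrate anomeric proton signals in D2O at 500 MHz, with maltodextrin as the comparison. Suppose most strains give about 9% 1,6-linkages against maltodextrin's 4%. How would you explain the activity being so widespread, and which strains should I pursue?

Let's follow a glycogen molecule through the experiment. It enters the flask already heavily branched, with roughly 8 to 10% of its linkages being α-1,6. It is far too large for the bacteria to import, so unless a strain has a suitable extracellular enzyme, it spends four days largely untouched. Mild acidification at 30 °C does little to it. We then precipitate it efficiently with ethanol, dry it and dissolve it in D2O, with its original branches still in place.

In the spectrometer, those branch points give an anomeric signal near 4.97 ppm, overlapping the signal from linear 1,6-linkages. Could the strains have added branches that we are mistaking for linear chains? In principle they could, but we would need a rise above the starting glycogen before there was anything to explain, and 9% is about what we put in. Maltodextrin reads 4% because it comes from less branched starch. The apparent doubling would therefore appear in an uninoculated flask too.

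We also shouldn't treat these strains as proven negatives. The 4,6-α-glucanotransferases that make linear 1,6-linked chains generally prefer long, linear 1,4-linked donors. Glycogen offers short outer chains between crowded branches, so a capable enzyme might change it very little.

The likeliest explanation is therefore recovered glycogen, with no evidence of widespread activity, and we should pursue none of the strains on the strength of 9%. We need uninoculated glycogen medium, incubated and processed identically, as our baseline. Any strain clearly above that deserves follow-up, although trimming of outer chains could also raise its percentage. The better screen is to regrow all 14 on maltodextrin or amylose, with a matching uninoculated blank. We then pursue strains whose 1,6 signal rises substantially and whose methylation analysis shows increased 6-substituted glucose, as distinct from the 4,6-disubstituted glucose of branch points.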